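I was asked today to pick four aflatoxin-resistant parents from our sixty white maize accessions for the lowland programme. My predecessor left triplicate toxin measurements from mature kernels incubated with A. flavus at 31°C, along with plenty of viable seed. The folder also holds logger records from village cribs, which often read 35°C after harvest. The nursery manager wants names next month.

My first impulse is to sort the spreadsheet, but that only tells me which accessions resist at 31°C. Although that temperature suits toxin formation, it need not be the hardest test for the kernel. In a 35°C crib, resistance could disappear while the fungus carries on almost unhindered.

I cannot repeat all sixty, so I will take the best dozen, plus resistant and susceptible checks, and incubate them at both temperatures side by side. I need two runs of at least three replicates, with isolate, moisture and duration held equal. I will count spores too, since they cannot be inferred from toxin.

After fitting log toxin to accession, temperature and their interaction, I will compare accessions within each temperature. Each gets its worse mean as its score, and the four lowest win, provided they still show resistance. Otherwise I must request more germplasm.

The evidence for heat failure comes from very little material, so I cannot guess which of ours will hold. The nursery gets its names after the hot run, and preharvest claims must await field trials.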